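When does a total deserve its name? A sludge test calls all loss of dissolved carbon "biodegradation". For polymers this can greatly exceed what microbes consume, probably because fragments stick to sludge or glass after the early check for sticking is over.

Similarly, X-ray analysis may call all the metal in peptide aggregates "bound". The figure can be much too large, probably because salt accumulates inside them and survives subtraction of a salt blank. Both controls appear to miss a contributor.

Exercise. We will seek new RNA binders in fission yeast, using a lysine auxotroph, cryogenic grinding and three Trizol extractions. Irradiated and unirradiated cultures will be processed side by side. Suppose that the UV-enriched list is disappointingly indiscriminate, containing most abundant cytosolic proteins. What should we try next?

Solution. "Enriched" is another total that can include something absent from its blank. Free protein could inflate it as stuck carbon or trapped salt would. In human cells, crosslinked complexes bring additional free protein into the interphase, which a separate control misses. That is a reasonable suspicion in yeast, and neither more replicates nor more extractions would be expected to cure it.

Next, grow cultures on heavy and light lysine, irradiate one, and pool equal amounts before grinding. Passengers should now approach equal intensity in both labels, while even threefold enrichment means that only half the recovered protein is bound. Immunoblot the best candidates with and without RNase, loading equal aliquots, and accept those that digestion shifts back to their normal mass.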